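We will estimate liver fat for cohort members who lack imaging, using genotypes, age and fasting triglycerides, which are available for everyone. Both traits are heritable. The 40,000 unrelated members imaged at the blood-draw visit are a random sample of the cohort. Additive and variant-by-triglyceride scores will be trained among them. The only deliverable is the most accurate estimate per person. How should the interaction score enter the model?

An unrepresentative imaging group would be the usual concern, but random sampling answers it. More interesting is that the quantity being estimated may influence one of its inputs. If liver fat raises triglycerides in a genotype-dependent way, score times measured triglycerides contains liver fat itself. That would spoil a claim about which trait modifies which.

You make no such claim. Any trace of liver fat in the blood result is equally present in people without images, and is useful information whichever way it arose. Use the ordinary product.

1. Divide the imaged members into training, fitting and evaluation sets, and derive both scores in the first.
2. In the second, fit interaction score times measured triglycerides, with both scores, triglycerides and age as main effects.
3. Keep the product if it lowers prediction error in the third, and apply the chosen model to the remaining members.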